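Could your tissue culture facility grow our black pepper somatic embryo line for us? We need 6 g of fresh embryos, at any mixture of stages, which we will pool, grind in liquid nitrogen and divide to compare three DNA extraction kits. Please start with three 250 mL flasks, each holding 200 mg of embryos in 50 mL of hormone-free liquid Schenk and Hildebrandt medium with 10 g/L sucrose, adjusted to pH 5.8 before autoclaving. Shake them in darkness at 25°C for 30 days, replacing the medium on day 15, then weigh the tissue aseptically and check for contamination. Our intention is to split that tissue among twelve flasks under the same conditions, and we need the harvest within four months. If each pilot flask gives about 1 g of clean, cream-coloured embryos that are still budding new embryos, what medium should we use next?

Growth from 200 mg to about 1 g is a fivefold increase in 30 days, and three such flasks would supply 3 g. Divided among twelve flasks, that gives 250 mg each, close to the density already tested. Another fivefold increase would yield 15 g, and even if each flask stopped at 1 g, the harvest would be 12 g. The tissue needs only to double to meet the target, at around day 60.

Fresh weight can overstate useful growth when tissue takes up water, turns to callus or germinates, leaving little that will multiply after transfer. Continued budding of new embryos is direct evidence against that reading, and the cream colour argues against the phenolic browning to which pepper tissue is prone. Clinging medium could inflate the weights somewhat, but hardly enough to consume a twofold margin. Proliferation might slow with repeated passages without hormones, particularly if it initially depended on regulators carried over from an earlier medium. Here, though, budding would have persisted through a month and a medium change, and only one more passage is required.

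The intended use makes few demands on the culture. Developmental stages may differ in DNA, starch and phenolic content, but pooling and grinding before division gives all three kits the same material. Genetic variation arising in culture would likewise be shared. Contamination is always possible during transfer, yet the pilot will have been checked, and several of the twelve flasks could be lost without missing the target.

More sucrose or an added growth regulator might increase the yield, but either could alter development, and extra tissue has no value for this comparison. Four months also leaves room for another passage if growth disappoints. The twelve flasks should therefore receive the same hormone-free liquid Schenk and Hildebrandt medium, with 10 g/L sucrose at pH 5.8, under the same conditions and with the day 15 replacement. This is very likely to deliver 6 g well before the deadline.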